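Dear student,

At a glance, you would call the flight nerves of many ageing mutant flies healthy, since their branches hold their length or even grow. Yet their synapses are decaying. The usual stain colours nerve membrane regardless, and it takes synaptic markers to reveal the loss. Seeing a structure in place leaves open whether it works, which brings me to your plan.

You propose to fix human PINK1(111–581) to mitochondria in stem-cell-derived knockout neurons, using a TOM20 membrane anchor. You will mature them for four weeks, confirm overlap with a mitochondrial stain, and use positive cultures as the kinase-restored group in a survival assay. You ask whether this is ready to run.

Your overlap, like branch length, could certify something that does nothing, and you might then decide that PINK1 activity doesn't protect neurons. With an OPA3 anchor, abundant PINK1 can give no detectable ubiquitin or Parkin phosphorylation even after depolarization, probably through bypassing TOM import. Your anchor and cells differ, and published results are mixed, so treat this as a suspicion to test.

Keep your boundaries, which preserve the helix beginning at Ile111, but add an HSP60 presequence version for delivery through TOM. Beside wild type and inactive D384A, compare vehicle with 10 µM CCCP, initially for three hours. Call a group restored only once it makes phospho-Ser65 ubiquitin.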